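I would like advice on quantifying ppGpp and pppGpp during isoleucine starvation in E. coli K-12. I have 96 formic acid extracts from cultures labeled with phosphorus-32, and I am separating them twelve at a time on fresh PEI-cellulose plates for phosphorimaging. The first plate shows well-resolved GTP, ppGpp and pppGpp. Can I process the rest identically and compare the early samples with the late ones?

Sample order matters for ppGpp when extracts pass repeatedly through one ion-pair C18 column. Divalent metals are thought to collect there and split the peak within a few dozen injections, making EDTA washes necessary. Each of your extracts travels along an unused lane, so nothing accumulates from earlier samples.

Carry on as planned. Develop the plates under matching conditions, expose them within the imager's linear range and subtract local background. Express each signal as a fraction of the summed GTP, ppGpp and pppGpp, correcting for phosphate number if you want molar fractions.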